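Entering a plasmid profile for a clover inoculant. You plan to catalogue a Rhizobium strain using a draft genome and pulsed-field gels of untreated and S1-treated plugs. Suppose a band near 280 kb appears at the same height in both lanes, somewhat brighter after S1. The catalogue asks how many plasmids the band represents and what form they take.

**Interpretation.** Do not enter "one linear plasmid". Some circles in Rhizobiaceae band without S1. A band can also gain a second plasmid when S1 releases a similarly sized circle from the well. That masking is not established in rhizobia, so test your strain. Extra brightness could equally be more of the same plasmid.

**Number.** Find candidates among unplaced contigs, particularly those with replication genes, and confirm suspected circles by outward PCR and junction sequencing. Make a unique, non-cross-hybridizing probe for each replicon. Run equal loads beside lambda concatemers and blot both lanes, wells included. Count two plasmids when one signal shifts from the well onto the other's band after S1. A signal banding in both lanes counts as a replicon of undecided form.

**Form.** Digest a plug slice with an enzyme that cuts the plasmid once, far from any putative ends. A circle gives one full-length fragment. A linear molecule gives two shorter ones, although a probe may reveal only one.

**Entry.** Give an exact number when blots and assembly agree on the replicons. Otherwise, enter "at least one plasmid of approximately 280 kb, topology undetermined".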